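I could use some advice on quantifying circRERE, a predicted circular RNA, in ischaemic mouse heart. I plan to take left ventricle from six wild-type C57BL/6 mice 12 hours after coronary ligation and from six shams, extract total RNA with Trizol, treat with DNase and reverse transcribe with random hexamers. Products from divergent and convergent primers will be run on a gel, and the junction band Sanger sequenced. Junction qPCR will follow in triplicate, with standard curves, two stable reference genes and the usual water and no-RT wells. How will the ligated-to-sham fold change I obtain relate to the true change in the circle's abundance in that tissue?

Junction qPCR counts cDNA copies spanning the back-splice. Random hexamers prime circles well, and ordinary linear Rere mRNA lacks this junction, so the signal should be proportional to circle abundance.

A rearranged or tandemly duplicated Rere gene could produce the same junction without a circle. However, these are inbred wild-type mice of the reference genome strain, and twelve hours of ischaemia will not create one specific rearrangement across the ventricle. DNase treatment and no-RT wells also cover amplification from genomic DNA, so this explanation is remote.

Reverse transcription could distort the count by copying around a circle repeatedly or by switching templates on linear RNA. Repeated copying should inflate both groups by a similar factor and cancel in the ratio. Template switching would have to supply a substantial share of the signal, which is unlikely if sequencing shows a clean join at annotated splice sites. RNase R resistance would strengthen the claim of circularity, but quantification is best done on untreated RNA, as planned.

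The measured fold change should therefore approximate the true change in both direction and size, within experimental error. A true halving, for example, should appear as about 0.5, or a normalised delay of one cycle at full efficiency. The figure represents circRERE abundance relative to the stable references, averaged over the sampled left ventricle, including both ischaemic and spared tissue.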